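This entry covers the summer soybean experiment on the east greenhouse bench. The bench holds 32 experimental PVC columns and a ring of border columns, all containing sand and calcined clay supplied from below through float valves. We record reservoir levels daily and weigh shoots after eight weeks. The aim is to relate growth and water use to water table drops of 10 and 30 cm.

1. Grow soybean to maturity in each new clay before adopting it, because a product can wick properly yet cause necrosis or death.
2. Fit polyethylene liners even for shoot-only harvests, because bare pipes can stunt plants and keep roots shallow.
3. Keep liner bottoms open so that water can rise.
4. Line the borders too, since smaller plants give less shade.
5. Inspect root depth in several controls, as moisture logs cannot show it.
6. Before dropping liners, compare shoots and roots in replicated lined and bare pipes, since the evidence covers only one system.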